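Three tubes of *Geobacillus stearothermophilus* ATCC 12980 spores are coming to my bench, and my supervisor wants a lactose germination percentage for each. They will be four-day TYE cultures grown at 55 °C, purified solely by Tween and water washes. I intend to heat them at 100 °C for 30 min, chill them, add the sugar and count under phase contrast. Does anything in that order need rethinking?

The heat step makes me think back to how the spores are cleaned. In this strain, ethanol purification already activates spores, and heating them afterwards essentially abolishes germination in lactose or glucose. That failure needs both treatments, though, and my tubes will have seen only Tween and water. Heat does not block germination of spores purified that way, so it serves as their single activation.

I will heat as planned, ice for 15 min, incubate in 100 mM lactose for 4 h at 55 °C, and count dark and grey spores as germinated.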